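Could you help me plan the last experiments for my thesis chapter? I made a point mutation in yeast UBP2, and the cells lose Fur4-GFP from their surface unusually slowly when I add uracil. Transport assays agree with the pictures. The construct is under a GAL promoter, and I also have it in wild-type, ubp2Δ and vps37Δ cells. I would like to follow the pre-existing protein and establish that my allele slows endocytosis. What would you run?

Your permease might enter normally and keep coming back after failed sorting at the multivesicular body. The crucial choice is which flasks get cycloheximide. It can eliminate detectable Fur4 recycling, so putting it in every chase could erase your phenotype. Use glucose repression to follow old protein, and make the drug a separate treatment.

First, establish the block in vps37Δ, with your allele alongside. Give galactose for 90 minutes and glucose for 20, then measure radiolabeled uracil uptake. Starve for carbon until the surface signal is gone, roughly an hour. Divide each culture between glucose alone and glucose with 0.1 mg/ml cycloheximide. Collect images and uptake readings at 3, 10, 30 and 60 minutes, and calculate 100 × uptake / pre-starvation uptake. The vps37Δ cells should recover only without the drug. Wild type won't work as your positive control, because it delivers Fur4 to the vacuole. Do run this check, as the block is documented for just one cargo, mutant and dose, over an hour.

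Next, prepare your allele, ubp2Δ and wild type with Fur4 at the surface. Treat half of each with 40 µg/ml uracil, which leaves recycling possible, and half with cycloheximide, which itself triggers endocytosis. Sample for up to two hours. For the drug series, graph percent starting uptake logarithmically against time and compare slopes.

If your allele declines more slowly than wild type there, your internalization hypothesis has support. If it lags only with uracil, as you should expect for ubp2Δ, increased recycling is the better explanation.

Finally, since you used two different stimuli, get independent support. Check that surface Fur4 is ubiquitinated normally and that your allele does not make an ESCRT mutant more sensitive to 5-fluorouracil. In the chapter, acknowledge that matching slopes could conceal a small internalization defect, and that how the drug blocks recycling is unknown.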